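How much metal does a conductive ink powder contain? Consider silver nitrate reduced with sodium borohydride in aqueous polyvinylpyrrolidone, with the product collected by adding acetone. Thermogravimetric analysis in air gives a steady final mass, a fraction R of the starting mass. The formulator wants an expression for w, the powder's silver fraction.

Setting w = R would count any sodium borate as metal. This borohydride by-product can precipitate in acetone and withstands heating.

Let S and T be the silver and tincalconite (hydrated sodium borate) weight fractions from Rietveld refinement of the powder's diffraction pattern. Heating removes the polymer and leaves 69% of the tincalconite's mass. Silver's share of the residue is therefore S/(S + 0.69T), giving

w = R × S/(S + 0.69T).

Thus R is an upper bound. Because diffraction misses amorphous borate, confirm w by nitric acid digestion and a silver assay.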